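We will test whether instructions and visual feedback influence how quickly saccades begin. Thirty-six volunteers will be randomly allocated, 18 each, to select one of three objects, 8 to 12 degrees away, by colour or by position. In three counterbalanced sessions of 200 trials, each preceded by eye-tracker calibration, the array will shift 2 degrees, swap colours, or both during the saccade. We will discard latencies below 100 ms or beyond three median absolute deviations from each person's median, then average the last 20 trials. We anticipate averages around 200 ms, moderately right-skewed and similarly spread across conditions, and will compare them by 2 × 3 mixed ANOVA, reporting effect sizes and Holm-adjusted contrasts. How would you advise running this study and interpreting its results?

Let's follow one latency. The array appears, the person selects an object, and the tracker marks movement onset. The shift or swap comes afterwards, so feedback can affect only later trials, which suits our use of the last 20.

Next we trim. The 100 ms floor removes anticipations, and the MAD rule removes mainly slow responses. We could lose an effect confined to that tail, but a shift in typical latency should survive, and exclusion counts by condition will show any imbalance.

Then we average, and the ANOVA receives those means. Could the remaining skew create or hide an effect? That would generally take extreme participants or severe skew with unequal spreads. With moderate skew, similar spreads and 18 people per group, false-positive rates should stay near nominal, with little loss of power.

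So we run it as planned, using Greenhouse-Geisser correction if needed. We read the instruction effect as colour versus position selection, the feedback effect as a consequence of preceding trials, and the interaction as feedback acting differently under the two instructions. We report differences in milliseconds with intervals alongside the Holm contrasts. A nonsignificant result argues against effects outside those intervals, and moderate non-normality gives us no reason to distrust it.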